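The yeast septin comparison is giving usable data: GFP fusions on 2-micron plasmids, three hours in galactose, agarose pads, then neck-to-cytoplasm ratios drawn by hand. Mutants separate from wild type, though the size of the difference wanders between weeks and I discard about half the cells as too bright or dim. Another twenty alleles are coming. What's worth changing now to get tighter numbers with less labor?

Integrate the alleles as single copies under the native septin promoter. Variable 2-micron copy number and galactose induction probably explain both the discards and the drift.

- Clone into one integrating vector targeting URA3 or LEU2, using monomeric GFP (A206K), confirm single insertion by PCR and keep two transformants each. Retaining the endogenous gene keeps lethal alleles viable, though it competes for the neck. CEN plasmids are quicker but noisier.
- Image at OD600 0.3 to 0.6 in synthetic glucose medium, within 20 minutes of mounting, and normalize to same-day wild type.
- Add an mCherry tag to another septin to define necks, and automate with Cellpose and a Fiji macro. Compare similar bud sizes, excluding split rings.

Try wild type and two known mutants first, since some differences may depend on overexpression. Ordinary GFP's weak self-association might also affect alleles unequally, so if a mutant shows extra accumulation, recheck it and wild type with an unrelated monomeric tag.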